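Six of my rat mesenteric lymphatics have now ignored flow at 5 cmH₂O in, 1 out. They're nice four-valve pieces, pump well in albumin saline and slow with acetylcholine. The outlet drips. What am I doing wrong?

Most likely your pieces are too long. Healthy four-valve segments often ignore this gradient in ordinary albumin saline, probably because they see too little shear to release much nitric oxide (NO). Much of your 4 cmH₂O can be lost across the pipette tips, and a long piece adds resistance. Good pumping and slowing with acetylcholine suggest healthy vessels, and a steady drip argues against reversed mounting, but it doesn't show that flow is sufficient.

Try a two-valve segment first. If you need the length, add 1 mM L-arginine, the NO precursor, to the albumin saline in the tubing, pipettes and lumen. Frequency and amplitude should then fall with flow, but pilot it on your rig and report the response as enhanced. Arginine competes with L-NAME, so test NO dependence in separate, unsupplemented two-valve segments, before and after 100 µM L-NAME.

If neither helps, measure flow by timing a meniscus along narrow tubing of known bore or weighing the outflow. In a 100 µm lumen, 1 µL/min gives roughly 1 dyn/cm², but at 150 µm it gives only a third of that. Then work through these in order.

- If flow is low, use the widest, shortest tips that fit and flush out bubbles. Measuring flow with the tips joined by a short tubing sleeve will show whether the rig or the vessel is limiting.
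- If flow is reasonable, a pressure rise may be masking the inhibition, since stretch speeds pumping. Your no-flow baseline should be 3 in and 3 out, and the pipettes need matched resistances, because a narrower outlet pushes vessel pressure towards 5. An immediate widening at flow onset is the clue.
- If the outlet drips into air, the tubing end sets the outlet pressure and each hanging drop adds fluctuating back pressure. Submerge it in a reservoir and measure the height from that surface.
- The step may simply be too small, as mesenteric lymphatics are less flow-sensitive than thoracic duct. Start at 5 in and 5 out, then try 6/4, 7/3 and 8/2 for five minutes each, returning to 5/5 afterwards. Measure amplitude and tone as well as frequency.

If a short segment still ignores measured flow at steady pressure, try rat thoracic duct as a positive control. Strong inhibition there would suggest that your rig works and these mesenteric vessels are just weak responders.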